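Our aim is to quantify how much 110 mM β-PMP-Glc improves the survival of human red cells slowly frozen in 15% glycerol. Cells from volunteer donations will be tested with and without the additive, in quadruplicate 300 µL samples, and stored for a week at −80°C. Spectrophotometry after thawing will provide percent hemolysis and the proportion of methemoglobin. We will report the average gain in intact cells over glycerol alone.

The primary comparison will use samples held for a timed 5–10 minutes at room temperature before cooling. This interval determines whether the additive helps at all. Conventional handling, with tubes frozen right away or parked on ice for up to ten minutes, leaves about a fifth of treated cells intact and erases the advantage. With the warm hold, expected survival is near one half, against something like one third for the controls.

1. Ready the cooling equipment, and let cells and media reach room temperature.

2. Split each donation into matched sets. Mix to a final 15% glycerol, with or without 110 mM β-PMP-Glc, and record the time of mixing.

3. Hold every tube, including controls, at room temperature for a target of nine minutes. Stagger the sets to keep exposure equal, and do not mix a set until the freezer will be free for it, since a 30-minute hold reduces survival.

4. Record when cooling begins. Replace any matched set that was put on ice or fell outside 5–10 minutes, making that decision before any outcome is known.

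5. Induce ice at −5°C and hold for five minutes. Cool at 1°C/min to −50°C, store at −80°C for the week and thaw at 37°C.

6. Determine hemolysis as the percentage of each sample's total hemoglobin that is free in the supernatant. Subtract this from 100 to obtain percent intact.

7. Report methemoglobin alongside survival, because free para-methoxyphenol can oxidize nearly all the hemoglobin in cells that remain whole.

8. Average the quadruplicates, and subtract each donation's control survival from its treated survival. Use controls from the same run, as recovery in glycerol alone is variable.

9. Calculate the mean gain and its 95% confidence interval across donations. If the interval is above zero and methemoglobin is comparable to that of controls, adopt the additive with the timed hold written into the freezing procedure.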